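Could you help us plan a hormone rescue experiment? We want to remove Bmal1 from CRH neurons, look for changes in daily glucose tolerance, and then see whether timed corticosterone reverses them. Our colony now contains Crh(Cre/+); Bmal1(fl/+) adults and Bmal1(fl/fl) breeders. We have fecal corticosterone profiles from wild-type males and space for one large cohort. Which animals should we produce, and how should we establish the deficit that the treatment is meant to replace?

Build the cohort around Crh(Cre/Cre); Bmal1(fl/fl) animals. The conventional single-copy mouse retains BMAL1 protein in its paraventricular CRH neurons and has a normal corticosterone rhythm, so you would be supplementing a hormone that was never deficient.

Your double heterozygotes put you one generation along already. Mate them to the floxed breeders and select Crh(Cre/+); Bmal1(fl/fl) pups, about one in four. Mate those together, and one in four of their pups will be knockouts. Keep their siblings as controls. Your PCR must detect the unmodified Crh allele as well as the insertion to tell these groups apart.

In parallel, intercross the double heterozygotes to obtain Crh(Cre/Cre); Bmal1(+/+) mice. These reveal whether the insertion itself disturbs anything, which is the usual reason for avoiding homozygotes. Check their hormone rhythms, locomotion, CRH cell numbers and glucose tolerance, and reconsider the design if they are abnormal.

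This advice rests on little evidence, all from males, and does not hold consistently across labs. Test it before filling your racks. Give a few one-copy and two-copy floxed mice intraventricular colchicine, perfuse 24 hours later, and label CRH and BMAL1 together. Proceed if knockout CRH neurons are normal in number and BMAL1-negative, with staining preserved nearby and in the suprachiasmatic nucleus.

Next, habituate fresh animals for a week and turn off the lights, which could otherwise mask the defect. Wait one day, then gather feces in four-hour bins over three days. Relative amplitude, per animal per day, is the mean at circadian times 10–18 divided by the mean at 22–6, where 12 marks subjective dusk. Assess peak clustering with a Rayleigh test. Combine control groups only when their staining and rhythms agree.

Expect lower, poorly timed peaks with unchanged troughs, and aim replacement at the early subjective night. Remember that deletion also reaches CRH cells outside the paraventricular nucleus.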